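Experiments inherit their deadlines from things that work quickly, and slower things get recorded as failures. Take morpholinos, synthetic molecules that alter RNA splicing. In lab-grown retina their effect can build for weeks, possibly because entry and RNA replacement are slow. Raising the dose after a poor early result soon becomes toxic.

Harm can be late too. Some antibody-borne cancer drugs leave rat blood counts looking normal a week after one dose, while a month of dosing reveals marrow damage that is probably cumulative. In both, a longer experiment reveals what a short one misses.

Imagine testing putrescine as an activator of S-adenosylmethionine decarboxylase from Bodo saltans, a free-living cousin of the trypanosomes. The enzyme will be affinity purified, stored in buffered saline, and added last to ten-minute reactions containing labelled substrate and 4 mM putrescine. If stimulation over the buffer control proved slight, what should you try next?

The exposure here lasts no longer than the measurement, and even a generous dose can need time to work. Putrescine could resemble the morpholino, with the assay ending as prematurely as the one-week blood count. A real activator might then be dismissed.

In Trypanosoma brucei, this enzyme appears to switch on slowly even with millimolar putrescine. Two hours at 37°C reportedly completes the change without altering basal activity. Whether Bodo's version lags needs testing. Before raising the dose, hold it with and without 4 mM putrescine for zero to three hours, at a temperature it tolerates, then start with substrate. Slow activation should show as a rising rate beside a steady control.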